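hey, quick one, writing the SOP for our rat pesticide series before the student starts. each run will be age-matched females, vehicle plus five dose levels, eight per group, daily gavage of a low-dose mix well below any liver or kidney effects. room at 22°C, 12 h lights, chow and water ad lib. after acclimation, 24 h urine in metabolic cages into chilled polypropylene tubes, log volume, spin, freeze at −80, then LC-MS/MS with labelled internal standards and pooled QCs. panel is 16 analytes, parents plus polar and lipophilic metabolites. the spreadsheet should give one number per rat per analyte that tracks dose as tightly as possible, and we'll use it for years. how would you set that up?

The obvious number is concentration times 24 h volume, so I'm checking what could move that apart from dose. Kidney or liver injury is unlikely at these levels, and matching age and sex limits physiological spread. Chilling slows degradation, while labelled standards and pooled QCs cover ion suppression and drift. Creatinine adds little to a complete timed collection and brings its own noise.

Free access to water matters more, because urine volume can vary severalfold between rats. For a polar metabolite that is filtered or secreted and barely reabsorbed, extra water just dilutes it, so multiplying by volume is right. A lipophilic compound can diffuse back across the tubule, leaving its urine concentration tied more closely to free plasma concentration. Its daily amount then rises with flow, and multiplying by volume adds drinking behaviour to the result. One correction for all sixteen could sharpen some analytes and blur others.

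Then there are the surfaces. The cage funnel and polypropylene can bind lipophilic parents, and chilling encourages sediment that may carry them out during the spin. Standards added after thawing cannot correct those earlier losses.

I'd make two additions. First, before the series, pass low and high spikes in blank urine through the whole cage-to-freezer route, and flag analytes with poor or variable recovery as semiquantitative. Second, have the spreadsheet calculate concentration times volume raised to an analyte-specific exponent, keeping both raw values. Estimate each exponent from the first run's dosed rats by regressing log concentration on log volume with dose group included, then reversing the sign of the volume slope. An exponent of one gives daily amount, and zero gives plain concentration. Confirm the exponents on the second run, then lock them. I'm fairly confident a blanket correction risks avoidable scatter, though I can't say which analytes will suffer most.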